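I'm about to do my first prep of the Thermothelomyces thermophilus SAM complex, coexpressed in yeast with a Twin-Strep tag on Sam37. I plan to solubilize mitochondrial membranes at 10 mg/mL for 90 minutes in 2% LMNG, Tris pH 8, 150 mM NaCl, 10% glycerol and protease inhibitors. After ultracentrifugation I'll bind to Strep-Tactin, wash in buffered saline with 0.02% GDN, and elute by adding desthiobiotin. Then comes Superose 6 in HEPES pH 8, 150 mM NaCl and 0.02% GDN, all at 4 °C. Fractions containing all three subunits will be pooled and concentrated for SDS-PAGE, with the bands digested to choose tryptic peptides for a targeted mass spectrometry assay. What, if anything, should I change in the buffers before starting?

This preparation ends in gel bands and tryptic peptides, so the buffers need to deliver enough recognizable Sam50, Sam37 and Sam35. The mass spectrometer responds to ionized peptides, regardless of whether their parent complex was active or retained its native lipids.

The 2% LMNG gives a detergent to protein ratio of two to one by weight, which is reasonable for mitochondrial membranes. It could strip lipids or loosen subunits, but LMNG and GDN are mild, the work is cold, and a thermophile's complex should be robust. The 0.02% GDN is above its critical micelle concentration, and pH 8 suits Strep-Tactin binding and desthiobiotin elution. Free biotin should largely disappear during membrane isolation.

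Detergent, salt and glycerol could suppress peptide signals in a direct digest, but electrophoresis and gel washing remove them. Protease inhibitors will likewise be gone long before trypsin is added. None of these needs replacing.

Other proteins could give misleading signals, because absorbance and gel stain do not report identity. Biotinylated yeast carboxylases can bind the resin, but they run well above these subunits. Yeast SAM proteins or other mitochondrial proteins could run alongside them, yet most of their peptides will differ in mass and fragmentation. The same applies if Sam35 and Sam37 resolve poorly. Excess free Sam37 is plausible because it carries the tag, but sizing should remove much of it, and peptide selection does not require equal stoichiometry.

Gel handling can oxidize methionine and add acrylamide to cysteine, splitting a peptide's signal among several masses. Ordinary peptide selection already avoids those residues, and different purification buffers would not prevent it.

I would change nothing in the buffers and run the preparation as written. My one check would be to search the spectra against the yeast proteome together with the three construct sequences, keeping only peptides unique to each subunit. I am confident these buffers suit that purpose.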